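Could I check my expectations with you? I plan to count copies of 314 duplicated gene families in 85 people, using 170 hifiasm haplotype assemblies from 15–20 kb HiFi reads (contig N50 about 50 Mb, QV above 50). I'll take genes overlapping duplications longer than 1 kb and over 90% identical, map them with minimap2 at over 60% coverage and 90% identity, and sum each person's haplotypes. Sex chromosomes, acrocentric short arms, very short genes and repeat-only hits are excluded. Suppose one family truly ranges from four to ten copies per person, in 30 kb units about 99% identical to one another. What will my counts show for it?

Your counts should recover the real range, about four to ten copies per person, with most people counted exactly and perhaps an occasional one off by a copy.

The thing I would ask of any duplicated family is whether the assembler could merge copies or invent extra ones. That happens mainly when copies are virtually identical over stretches longer than a read, leaving nothing to show which copy a read belongs to. Your 30 kb units are longer than the reads, but at 99% identity they differ at roughly one base in a hundred. A 15–20 kb read therefore carries roughly 150–200 distinguishing positions. HiFi errors are much rarer than that, and hifiasm corrects most of them before assembly, so it has ample information to separate the copies and link reads across each unit.

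The family is also modest in size. Four to ten per person means about two to five per haplotype, or roughly 60–150 kb if they lie in tandem. Assemblies of your contiguity and accuracy should usually run straight through that. A rare contig break or misplaced copy could affect one individual, but it would neither manufacture nor erase a six-copy spread across 85 people.

Finally, full-length copies at 99% identity comfortably pass your coverage and identity thresholds. Summing the two haplotypes will give diploid copy numbers, and you can read the differences between people as real variation.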